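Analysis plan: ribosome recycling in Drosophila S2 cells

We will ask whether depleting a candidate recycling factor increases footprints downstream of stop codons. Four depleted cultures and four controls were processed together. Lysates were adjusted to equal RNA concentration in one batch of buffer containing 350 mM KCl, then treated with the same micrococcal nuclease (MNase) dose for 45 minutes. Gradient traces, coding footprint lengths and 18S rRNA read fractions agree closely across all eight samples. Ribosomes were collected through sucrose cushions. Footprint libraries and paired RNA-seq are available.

We will compare the groups directly. Preparation can mimic a biological difference when samples differ in salt or extent of MNase digestion, because 3′UTR footprints tolerate salt yet are more easily digested than coding footprints. Their share tends to be greater at 350 mM than at 100 mM and to shrink with heavier digestion. Here the buffer is shared and all three digestion indicators agree, so no adjustment or new titration is needed.

1. For each library, we will divide 3′UTR reads by all mRNA reads.
2. We will estimate the difference between groups with a confidence interval, treating cultures as replicates.
3. For genes with at least 100 reads, we will plot the 3′UTR share against 3′UTR length divided by transcript length, using RNA-seq to confirm the expressed isoforms.

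A consistent increase will be attributed to depletion, although it will not demonstrate translation. Evidence for the salt effect is mixed across laboratories, so anyone extending this work to another buffer should first test both buffers on a divided lysate.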